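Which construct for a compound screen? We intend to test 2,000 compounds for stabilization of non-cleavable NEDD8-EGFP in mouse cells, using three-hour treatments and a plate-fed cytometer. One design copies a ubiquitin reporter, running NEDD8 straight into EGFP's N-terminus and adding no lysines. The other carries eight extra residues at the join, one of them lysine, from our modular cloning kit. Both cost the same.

Best answer: Consider what your hit calling depends on. Every extra molecule has to contribute light, although its fluorescent half is tethered to a second domain. On a very short tether, a fluorescent protein can be made in full and still fail to light up, probably because it cannot fold or mature properly. Nobody notices in an unstable reporter, since untreated cells are supposed to look dim.

Ubiquitin happens to be a harmless partner, but that doesn't carry over to NEDD8. Your first design is nearly dark in mammalian cells. A compound could double or triple the protein and hardly shift the histogram, leaving you with plates of false negatives.

Take the second design. An eight-residue spacer can restore fluorescence and preserve fast degradation, even with a lysine in it. Not every spacer is known to work, so qualify yours in the screening line. Give 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours, and measure treated and untreated cells by both flow and GFP blot. Divide the difference in mean fluorescence by the difference in band intensity. Do likewise for a proven destabilized GFP on that blot, and replace the spacer if you fall severalfold short. Then confirm by cycloheximide chase and blotting that the fusion is still short-lived.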